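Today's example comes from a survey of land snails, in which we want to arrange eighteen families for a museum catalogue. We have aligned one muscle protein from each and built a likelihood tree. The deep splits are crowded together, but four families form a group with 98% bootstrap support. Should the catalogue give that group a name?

First check whether those four are simply the least changed. When fast lineages attract one another, slow ones are left together by ancestral residues, and bootstrapping can endorse that error. So rank divergence without this tree. Count each sequence's unique substitutions at nearly invariant columns. Then add 100 random sequences, one per parsimony run, since they tend to join divergent branches. Remove whatever attracts at least 5% and repeat for about four rounds, because extremes conceal moderate cases. If our four keep ranking slowest, they may be relatives, but naming them must await independent evidence.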